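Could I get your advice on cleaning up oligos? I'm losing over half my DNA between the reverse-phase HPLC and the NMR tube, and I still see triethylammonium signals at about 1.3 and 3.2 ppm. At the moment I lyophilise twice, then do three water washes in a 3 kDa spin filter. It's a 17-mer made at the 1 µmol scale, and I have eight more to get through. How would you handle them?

I'd replace the water washes with a salt exchange and ethanol precipitation. Triethylammonium is your DNA's counterion, so it stays until another cation displaces it. The filter is the likeliest source of loss, because a 17-mer is only about 5 kDa and can slip through a 3 kDa membrane.

Try this on one oligo before committing the rest.

1. Lyophilise the HPLC fractions once, dissolve in 360 µL of water in a 2 mL low-binding tube and measure the A260.
2. Add 40 µL of 3 M sodium acetate at pH 5.2, or potassium acetate if your NMR buffer uses potassium.
3. Add 1.2 mL of ethanol and leave at −20 °C overnight, since short oligos precipitate less readily.
4. Spin at 16,000 g or more for 30 minutes at 4 °C and pipette off the supernatant.
5. Redissolve and precipitate again to displace the remaining triethylammonium.
6. Rinse gently with cold 80% ethanol, air-dry and dissolve in 1 mL of water.
7. Remove residual acetate on a NAP-10 or similar G-25 column, eluting with 1.5 mL of water. Lyophilise, dissolve in NMR buffer and check the A260 and a 1D.

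Roughly 70 to 85% recovery is a reasonable target, and the remaining seven can then go in parallel. Keep every supernatant until the numbers add up. If you still have the old filtrates, check their A260, as your missing DNA may be recoverable. If they're blank, soak the membrane in buffer to release adsorbed material.

If precipitation gives poor recovery, leave the oligo in 1 M NaCl for an hour and go straight to G-25, repeating the desalting if needed. Dialysis with a 1 kDa membrane, against 100 mM salt and then water, is slower but takes little hands-on work.

When checking the spectrum, don't mistake leftover ethanol for triethylammonium. Their triplets are close, but ethanol's quartet is at 3.65 ppm.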